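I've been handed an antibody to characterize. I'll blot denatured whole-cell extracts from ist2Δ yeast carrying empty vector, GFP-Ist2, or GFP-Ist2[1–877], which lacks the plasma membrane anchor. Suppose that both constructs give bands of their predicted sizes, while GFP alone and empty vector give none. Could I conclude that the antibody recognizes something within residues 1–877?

This is a deletion, and deletions can disable more than intended, so that one function gets blamed for several losses. Here that's a live possibility. Unanchored Ist2 can mislocalize and appear to aggregate, while a replacement anchor rescues it, as though its tail needs both ends secured. Results are mixed elsewhere. For relocating its partner Osh6, I'd check by imaging and consider an untested graft of the binding region onto another ER protein.

But to mislead me, the extra damage must offer another explanation for my result. I'm interpreting a band that is present, from denatured protein. Clumping in the cell cannot supply residues 878–946 to a construct lacking them. I'll run the ordinary blot and, given those bands, assign an epitope to residues 1–877.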